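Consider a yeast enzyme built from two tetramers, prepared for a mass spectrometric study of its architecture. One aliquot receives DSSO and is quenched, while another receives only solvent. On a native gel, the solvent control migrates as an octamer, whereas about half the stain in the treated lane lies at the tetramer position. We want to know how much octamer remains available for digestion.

Let s be the fraction dissociated in solution, and g the fraction of remaining octamers that split during electrophoresis. The tetramer band's share is approximately

f = s + (1 − s)g.

DSSO can raise g, so the control lane cannot calibrate it, and f = 0.5 permits any s from zero to one half. Sparse covalent linking cannot settle this, since intact contacts may lack lysines.

Therefore, estimate s by size-exclusion chromatography, running both aliquots at matched concentrations in physiological buffer. Collect resolved octamer at the control's position, and discard the batch only if too little remains.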